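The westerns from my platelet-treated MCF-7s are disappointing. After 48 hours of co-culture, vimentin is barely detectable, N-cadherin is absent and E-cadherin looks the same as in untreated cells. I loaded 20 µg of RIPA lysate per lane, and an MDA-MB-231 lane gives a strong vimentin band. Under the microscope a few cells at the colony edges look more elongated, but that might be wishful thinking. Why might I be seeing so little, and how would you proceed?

The likeliest reason is the cell line. MCF-7 cells are firmly epithelial, and many stocks respond weakly to TGF-β, the main driver of platelet-induced EMT. Unchanged E-cadherin and little vimentin at 48 hours are therefore unsurprising. Your MDA-MB-231 lane shows that the vimentin blot works, so I wouldn't spend time optimising it.

The next possibility is that you're looking too early, or averaging away a response confined to the colony edges. Seed at about 30% confluence and treat for five to seven days, replacing the medium and platelets every two days. Stain parallel coverslips for E-cadherin and vimentin, since E-cadherin can leave the junctions without its total level changing. Scoring these blind will also settle whether the elongation is real.

The platelets may also be delivering too little signal. Use them freshly washed at around 1 × 10⁸ per mL, in 0.5 to 1% serum. Prepare them at room temperature with PGE1, and leave it out of the final suspension.

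To separate these causes, run one experiment with untreated cells, platelets and 5 ng/mL TGF-β1, in both MCF-7 and a responsive line such as A549. Blot for phospho-SMAD2 at one to two hours, with phosphatase inhibitors in the lysis buffer, and measure SERPINE1, SNAI1, SNAI2 and VIM by qPCR at 24 hours. If only A549 responds to TGF-β, your MCF-7s are the limitation. If platelets induce the early markers in MCF-7, the longer course is worth doing.

If both respond to TGF-β but neither to platelets, work on the platelet preparation and dose. The medium's calcium may also be activating them prematurely, so try titrating EGTA, added just before the platelets, around the calcium concentration (about 2 mM for DMEM, with more than 3 mM liable to abolish induction). Judge this by qPCR against EGTA-only wells, since chelation itself loosens E-cadherin junctions.

Rinse well before lysis and include a platelet-only lane, because adherent platelets contribute protein, including actin and GAPDH, which can mask a modest induction. A nuclear loading control such as lamin B1 avoids that problem.

If MCF-7 still barely moves after a week, I'd switch to MCF10A for a breast model, accepting that it is nonmalignant, or A549 if the tissue doesn't matter.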